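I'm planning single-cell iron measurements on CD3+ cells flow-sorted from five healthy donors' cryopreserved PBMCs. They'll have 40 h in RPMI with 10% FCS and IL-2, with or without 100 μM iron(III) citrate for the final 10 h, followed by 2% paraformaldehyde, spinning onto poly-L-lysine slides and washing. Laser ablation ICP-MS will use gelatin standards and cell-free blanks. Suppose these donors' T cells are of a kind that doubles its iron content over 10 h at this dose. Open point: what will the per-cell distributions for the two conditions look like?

Let's walk the cells through the procedure. Thawing can disturb metabolism, but they get 30 hours of recovery with serum and IL-2 before iron arrives, and both conditions share that history. To hide a doubling, freezing would need to suppress most uptake well into the second day, which is unlikely in viable, recovered cells. Flow sorting adds fluorescent antibody but no iron-bearing beads, and serum iron is common to both conditions.

Ferric citrate is the one unshared reagent, and it can form hydrolysed species that stick to cells or poly-L-lysine. At 100 μM, a cell-sized volume of medium, roughly 0.2 pL, holds about 1 fg of iron, against perhaps a few femtograms in a cell. Washing should make dissolved carryover negligible, and blanks on the same slide account for an even deposit. Surface-bound particles could add some high readings, but with citrate and serum keeping most iron dispersed, we would not expect them to dominate. Washing before fixation and a brief iron exposure on ice would check that contribution.

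Finally, paraformaldehyde and rinsing can release labile iron. This could trim the increase, but over ten hours much of the new iron should enter ferritin and other proteins that fixation retains.

We should see two broad, right-skewed, overlapping distributions, with the supplemented one shifted to roughly twice the median iron per cell. On a logarithmic axis, that is a shift of about 0.3. Donor baselines will differ, so the doubling will be clearest within each donor's pair.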